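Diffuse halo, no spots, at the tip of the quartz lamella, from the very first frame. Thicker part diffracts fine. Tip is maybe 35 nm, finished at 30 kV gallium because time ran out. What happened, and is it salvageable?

The gallium beam almost certainly amorphised the tip. Milling at 30 kV leaves roughly 20 to 30 nm of damage on each face, so at 35 nm the two layers meet, while the thicker part keeps a crystalline core. Quartz also amorphises under electrons, but you would normally see spots fade. That is only a contender if you aligned or focused on the tip before recording.

The tip won't recover, but the rest of the lamella is probably salvageable. If you only need phase or orientation, use the thicker part as it is.

For lattice imaging, return to the FIB and polish a region still around 80 to 100 nm thick. Use 5 kV at roughly 20 to 50 pA, 3 to 5 degrees into each face, for 30 to 60 seconds per side, then finish at 2 kV. That should leave only a few nanometres of damage. Check often, and expect to lose the tip. Argon polishing at about 500 eV also works. If your feature of interest was only in the tip, you need a new lamella.

Back in the TEM, align away from the target, spread the beam and record diffraction first.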